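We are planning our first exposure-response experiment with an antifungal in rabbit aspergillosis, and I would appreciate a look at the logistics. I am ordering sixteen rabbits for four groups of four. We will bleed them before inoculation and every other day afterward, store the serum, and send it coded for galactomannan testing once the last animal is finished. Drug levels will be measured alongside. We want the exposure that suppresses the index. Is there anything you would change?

Get the pre-inoculation results while you can still replace animals. Some uninfected rabbits have persistently high galactomannan, which resembles treatment failure and tends to inflate your target. Subtracting baseline is unreliable because high background masks change, and late exclusions could easily halve a group of four.

Assay during acclimatization, before catheter surgery. Fix a cutoff beforehand, starting from 0.5 and checking it against your uninfected animals. Rebleed positives and replace those that stay positive. Test again within a day before inoculation, and randomize only with those results in hand. If positives appear, test feed, bedding, fluids, and antibiotics.

Expect to screen N/(1 − p) rabbits to enroll N when a fraction p fail. If a third failed, sixteen would take twenty-four on average. Evidence on frequency is thin and your colony may be unaffected, so screen a first batch before buying many reserves.

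Later samples can still be frozen, coded, and run together. Keep any rabbit that first turns positive after inoculation, since that is the response you are measuring.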